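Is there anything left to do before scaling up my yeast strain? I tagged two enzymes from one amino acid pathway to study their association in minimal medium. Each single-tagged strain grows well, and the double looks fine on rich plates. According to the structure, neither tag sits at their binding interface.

Yes, check that the double grows without that amino acid, which rich plates supply. Interfaces cannot clear a pair. C-terminal tags on Arg2 and Arg5,6 are tolerated individually but can make yeast arginine-dependent together, even though processing should leave Arg2's kinase partner tag-free. That rests on one strain background, and many pairs work, so test yours. Spot washed serial dilutions of the untagged strain, both singles and the double on rich, minimal and product-supplemented minimal plates. If only the double needs the product, move a tag and retest. Do this for every genotype, since mutations can switch which pair fails.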